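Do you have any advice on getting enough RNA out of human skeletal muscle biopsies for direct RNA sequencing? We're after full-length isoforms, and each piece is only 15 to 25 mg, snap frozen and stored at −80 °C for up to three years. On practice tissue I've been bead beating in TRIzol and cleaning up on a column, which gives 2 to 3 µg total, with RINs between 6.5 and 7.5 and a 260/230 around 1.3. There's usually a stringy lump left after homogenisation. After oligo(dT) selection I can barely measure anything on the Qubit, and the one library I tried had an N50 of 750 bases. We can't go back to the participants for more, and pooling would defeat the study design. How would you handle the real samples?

I would pulverise the tissue frozen, skip oligo(dT) selection and sequence total RNA. The RNA004 kit accepts 1 µg, and its adapter already selects for poly(A). Only a few percent of your RNA is mRNA, so the low Qubit reading is expected.

The stringy lump is probably costing you yield, as 20 mg should give roughly 4 to 8 µg. Crush each piece in a liquid nitrogen cooled pulveriser, tip the powder straight into 1 mL TRIzol, and bead beat in 20 second bursts, cooling between them. Spin out debris at 12,000 g for 10 minutes before adding chloroform. If lumps persist, try a fibrous tissue kit with proteinase K.

Your 260/230 suggests guanidine or phenol carryover, so add an extra ethanol-based column wash and a dry spin. Elute in 15 to 20 µL, passing the eluate through twice.

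The short N50 probably reflects degradation and an underloaded library, although abundant mitochondrial transcripts also pull it down. Judge success by end-to-end coverage of nuclear transcripts, and don't expect intact titin or nebulin.

Before touching the real samples, take practice tissue of similar age through sequencing, aiming for a RIN near 8 and an N50 above 1 kb. For biopsies yielding well under 1 µg, PCR-cDNA sequencing is the fallback, but use one method for every sample you compare.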